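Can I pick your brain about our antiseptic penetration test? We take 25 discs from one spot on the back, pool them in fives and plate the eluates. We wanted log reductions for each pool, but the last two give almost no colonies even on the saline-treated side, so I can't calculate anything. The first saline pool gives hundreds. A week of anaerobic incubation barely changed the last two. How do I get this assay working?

Your assay is probably running out of bacteria. Counts fall steeply through the stratum corneum and can be undetectable by about 15 strips, so hundreds in the first pool can easily mean almost none by discs 16 to 25. That limit is a rough guide for upper buttock skin and varies between labs, so check it on the back (step 4). Many deeper organisms sit in follicles, which tape samples poorly, and your anaerobic week makes slow growth unlikely. Poor recovery is the other candidate.

I'd work through it in this order:

1. Check recovery. Dry a known inoculum of Staphylococcus epidermidis onto discs and process them as usual. If recovery is poor, add 0.1% Tween 80 and vortex with glass beads, keeping the discs from sticking together. Good recovery means the deep layers really are sparse.
2. Plate the whole eluate by membrane filtration. If you currently plate 100 microlitres from 2 mL, that gains twentyfold. Incubate anaerobically for seven days, since Cutibacterium acnes dominates the back.
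3. Collect more. Combine matching depths from three or four adjacent spots on the upper back, and prescreen for volunteers with high counts.
4. Pilot on saline-treated skin and set the pools from that, perhaps discs 1 to 5, 6 to 10 and 11 to 15, going deeper only if counts allow. Demonstrating a 2 log reduction needs control counts at least 100 times your detection limit.
5. Validate the neutraliser in your elution fluid, because antiseptic carried over on the discs can keep killing and mimic penetration.

For your existing data, calculate reductions only where the saline counts support them. Where just the treated side is blank, report a greater-than value using the detection limit. Report the last two pools as not evaluable.

If the deep controls stay too low, restrict the kill claim to the upper layers and measure the antiseptic in the deeper discs chemically, for example by HPLC for chlorhexidine. That shows penetration, though not killing. For killing at depth, cyanoacrylate follicular biopsies or inoculated excised pig skin are better options.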